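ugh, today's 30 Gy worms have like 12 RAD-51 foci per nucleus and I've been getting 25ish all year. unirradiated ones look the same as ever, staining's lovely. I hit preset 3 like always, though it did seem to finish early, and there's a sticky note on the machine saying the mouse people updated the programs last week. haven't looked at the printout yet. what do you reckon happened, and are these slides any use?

I reckon preset 3 got reprogrammed and your worms had less than 30 Gy. The early finish and the sticky note both point that way, and your normal controls argue against staining trouble. For wild-type mid-pachytene at one hour, 12 foci suggests something like 10 Gy, since about five are there anyway and each Gy adds roughly 0.7. That yield varies between labs and foci make a rough dosimeter, so check before relying on it.

Grab the printout and compare the dose and run time with an old one. If the program changed, ask the facility what else was altered, since shelf position or filtration can affect what your plates really received. If it's unchanged, look for an interrupted run. If a full 30 Gy was delivered, check worm age and the time from irradiation to fixation.

The slides are worth keeping. If you can establish the actual dose, relabel them and use them as a lower dose point. Genotypes irradiated together today can still be compared with each other, but don't pool them with your 30 Gy data, so that replicate needs repeating.

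Next time, enter the settings manually or get your own named program saved, and read the printout before dissecting. Pick some L4s today so you can rerun tomorrow, and tell whoever manages the machine, because you may not be the only one still pressing 3.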